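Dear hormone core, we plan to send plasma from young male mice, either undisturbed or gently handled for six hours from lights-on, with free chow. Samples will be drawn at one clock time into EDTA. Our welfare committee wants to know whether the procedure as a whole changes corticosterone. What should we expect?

Your procedure bundles several influences on one readout, which causes trouble whenever the total gets credited to just one of them. Besides losing sleep and being handled, these mice can lose about 5% of their weight, and fasting itself raises corticosterone. Experience differs among labs, with intake sometimes doubling, so a claim about sleep specifically would require checking food intake and time-matched weights, then choosing fasted or intake-matched controls.

Your committee, though, is asking about the total. Any hunger that the procedure causes belongs in the answer, and removing it would misstate what the animals undergo. Expect higher corticosterone in the handled mice, and send the two groups as planned.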